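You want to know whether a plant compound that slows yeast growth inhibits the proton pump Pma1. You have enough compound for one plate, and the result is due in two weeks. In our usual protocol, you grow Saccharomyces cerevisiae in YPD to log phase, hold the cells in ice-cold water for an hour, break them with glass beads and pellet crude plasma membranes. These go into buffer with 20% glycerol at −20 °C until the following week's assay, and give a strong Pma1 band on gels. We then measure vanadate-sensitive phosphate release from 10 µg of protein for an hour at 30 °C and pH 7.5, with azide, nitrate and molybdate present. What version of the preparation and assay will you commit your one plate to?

The assay detects phosphate, and it counts as Pma1 whatever part of that phosphate disappears with vanadate. Azide, nitrate and molybdate take care of most mitochondrial, vacuolar and phosphatase activity. Other vanadate-sensitive pumps remain, but Pma1 is abundant enough to dominate, provided it is working well.

The strong band does not tell you that, because an inactive pump stains just as well. Pma1 is switched on by glucose and falls back to a low-activity state within minutes of losing it. Cold may slow that change, but an hour in water risks leaving you with the resting enzyme, whereas your compound acts on growing cells.

The pH compounds the problem. Pma1 works best in mildly acidic conditions, and the resting form does especially poorly at 7.5. You could end up with a small signal in which other enzymes and background phosphate matter disproportionately, making a negative result hard to interpret. An hour's incubation cannot fix that, and with healthy enzyme it could use up too much ATP.

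Crude membranes are adequate given those inhibitors, and further purification would cost time and yield. A week in glycerol is probably tolerable too, though assaying fresh removes the question at no cost. The compound itself matters more, since plant products can absorb light or interfere with the phosphate colour reaction, mimicking or masking inhibition.

I would resuspend the washed cells in 2% glucose for ten minutes at 30 °C, chill and break them promptly with glucose present, and assay fresh membranes at pH 6.5 with magnesium ATP and your usual inhibitors. Run a dose series with matched solvent, with and without vanadate. Beforehand, do one compound-free time course to choose a linear incubation, probably 10 to 20 minutes. On the plate, include phosphate standards containing compound to reveal colour interference. I am fairly confident this will detect substantial direct inhibition, though that alone would not prove it causes the slow growth.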